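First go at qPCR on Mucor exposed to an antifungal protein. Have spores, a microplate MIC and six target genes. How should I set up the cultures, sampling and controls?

I'd use shaken liquid cultures, grow the spores into young mycelium first, then give a short, sublethal treatment. Inoculate 10 mL in 50 mL flasks at about 10^5 spores/mL and grow for 12 to 16 hours at 25 to 28 °C and 180 rpm. Use your MIC medium, since salts and pH affect many antifungal proteins. If it clumps badly, use standing cultures in six-well plates.

A microplate MIC may not carry over to mycelium, so pilot 0.25, 0.5, 1 and 2 times the MIC, going lower if needed, and choose a dose that shifts your targets without stopping growth. Then sample at 30 and 120 minutes, with a matched buffer control at each time. Four independent spore preparations, with one flask per sample, makes 16 flasks. Add a heat-inactivated protein control only if you've confirmed it loses activity. If you later dose at inoculation instead, run a new pilot extending well below MIC/100, since some antifungal proteins are far more potent in shaken flasks than in plates.

Filter, blot and freeze in liquid nitrogen within a minute. Grind about 50 mg frozen, extract with a plant RNA kit, treat with DNase and reverse transcribe equal amounts, around 500 ng.

Test three or four reference genes, such as actin, EF1-alpha and a ribosomal protein, and keep the two most stable under treatment. Run technical duplicates, no-template and no-RT controls, and do your statistics on delta Cq values. Check primers for 90 to 110% efficiency and a single melt peak, and search them against the genome, because Mucor has many duplicated genes.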